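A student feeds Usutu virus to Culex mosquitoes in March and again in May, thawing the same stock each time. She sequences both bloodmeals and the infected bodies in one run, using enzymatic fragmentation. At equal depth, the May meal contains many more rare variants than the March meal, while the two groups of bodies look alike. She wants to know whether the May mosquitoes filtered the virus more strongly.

**1. What should she examine before answering?**

She should compare all twelve substitution types across both meals and the bodies, in genome orientation, separating G>U from C>A. For each X>Y, she counts variants and divides Y bases at consensus X sites by the total depth there. She also plots calls along the genome by type. Totals alone hide which changes make May richer.

**2. What would scattered, rare G>U enriched only in the May meal mean?**

It would suggest a damaged baseline. Guanine oxidized in blood can be miscopied, and neither gentle fragmentation nor a shared run undoes that. This explanation is probable but untested. Sequencing blood-free stock would help show whether the variants were there beforehand.

**3. How should she then finish?**

She should use the unaffected March meal or the stock as input. Without a clean baseline, she would exclude G>U in the affected frequency range from every sample, flagging it as uncertain. She then computes per-site diversity, 1 − Σp² over allele frequencies p, with and without G>U, and checks whether May still stands apart.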